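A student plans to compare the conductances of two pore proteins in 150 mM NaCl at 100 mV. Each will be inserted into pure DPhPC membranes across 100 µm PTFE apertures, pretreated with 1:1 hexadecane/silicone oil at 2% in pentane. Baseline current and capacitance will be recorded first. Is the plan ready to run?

Model answer: Two candidates share one inherited preparation, which can bias a comparison if it suits them unequally. Some eggplant genotypes, for instance, seem unable to make pollen-derived embryos on standard medium, yet do so on another.

For an aperture oil to bias the seals in this way, the membranes must differ in their tolerance of it. That is the concern with DPhPC/polybutadiene-b-poly(ethylene oxide) hybrids, which reportedly leak with the silicone mixture but seal with hexadecane alone.

Here only the proteins differ. Both enter pure DPhPC, which seals with either pretreatment, so the plan is ready. Keep the mixture, let the pentane evaporate, form the membranes and take the planned baseline readings before adding protein.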